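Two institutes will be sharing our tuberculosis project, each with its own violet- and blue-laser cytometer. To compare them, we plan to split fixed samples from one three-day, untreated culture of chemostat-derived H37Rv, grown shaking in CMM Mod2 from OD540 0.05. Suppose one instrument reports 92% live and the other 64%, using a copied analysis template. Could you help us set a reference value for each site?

Adopting 64% would make a healthy culture look damaged. Until about day four, these cultures read roughly 90–95% calcein-only when labelled with calcein violet-AM and Sytox green before fixation. Since both sites share one preparation, suspect the copied gates first.

Stain, then fix, and send controls to both sites under your validated inactivation rules. On each instrument, let unstained cells set calcein background, stained young cells bound the live region, and stained heat-killed cells define the dead region. Redraw the second site's gates, and accept its results once young, killed and half-and-half samples read near 90%, zero and 50% live.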